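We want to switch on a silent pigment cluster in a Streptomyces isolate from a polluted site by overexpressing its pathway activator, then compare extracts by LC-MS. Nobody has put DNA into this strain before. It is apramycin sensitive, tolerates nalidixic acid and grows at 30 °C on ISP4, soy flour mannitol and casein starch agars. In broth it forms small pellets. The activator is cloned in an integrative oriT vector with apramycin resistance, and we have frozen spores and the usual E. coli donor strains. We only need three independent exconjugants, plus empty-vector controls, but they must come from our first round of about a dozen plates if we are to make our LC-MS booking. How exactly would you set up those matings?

This isolate has no transfer history, and a dozen plates must yield both constructs. Growth on three agars says little about mating on them, since transfer requires donor and germinating recipient to thrive together. Using soy flour mannitol alone would make every plate share one untested assumption.

What I will score is growth through an antibiotic overlay. Surviving donors, resistant mutants and sheltered clumps can all produce that, while a heavy lawn can bury real exconjugants. Nalidixic acid should suppress the donor, and spontaneous apramycin resistance should be rare. Pellets would increase sheltering and blur independence, so the available spores are the better recipient.

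An empty plate could reflect restriction, which a nonmethylating donor partly avoids, or a missing attachment site, which is less likely and beyond my control. Heat shock might help germination or kill these particular spores, but mixing treated and untreated portions covers that without costing plates. That leaves medium and recipient density as the variables worth spending on.

I would use washed, mid-log ET12567/pUZ8002 donors, about a hundred million cells per plate, with spores of which half had received ten minutes at 50 °C. ISP4, soy flour mannitol and casein starch, each with 10 mM magnesium chloride, would get four plates apiece, covering activator and empty vector at about ten million and a hundred million spores. Each mating would be mixed separately, incubated at 30 °C for 16 to 18 hours, and overlaid to give 50 µg/mL apramycin and 25 µg/mL nalidixic acid. I would pick from separate plates where possible over the following ten days. My two checks would be restreaking on both antibiotics and PCR for integration, without relying on pigment, since the cluster might stay silent. I think three exconjugants plus controls are more likely than not, though I cannot predict which agar will supply them.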